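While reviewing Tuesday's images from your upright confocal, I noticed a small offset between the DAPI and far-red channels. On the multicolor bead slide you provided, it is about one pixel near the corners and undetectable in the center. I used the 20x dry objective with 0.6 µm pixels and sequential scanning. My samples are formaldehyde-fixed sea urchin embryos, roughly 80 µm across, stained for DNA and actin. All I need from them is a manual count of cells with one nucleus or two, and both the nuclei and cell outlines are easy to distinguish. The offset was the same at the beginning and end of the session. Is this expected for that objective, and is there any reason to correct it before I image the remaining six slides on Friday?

Yes, this is expected, and you don't need to correct it before Friday. A stable offset that is absent in the center and reaches about one pixel in the corners is typical of lateral chromatic aberration: the objective magnifies blue and far-red light slightly differently. At 0.6 µm, the shift is much smaller than a nucleus and won't change whether you count one or two in a clearly outlined cell.

Image the remaining six slides with the same settings. Keep Tuesday's bead images with the data, so you can register the channels if you ever need finer measurements.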